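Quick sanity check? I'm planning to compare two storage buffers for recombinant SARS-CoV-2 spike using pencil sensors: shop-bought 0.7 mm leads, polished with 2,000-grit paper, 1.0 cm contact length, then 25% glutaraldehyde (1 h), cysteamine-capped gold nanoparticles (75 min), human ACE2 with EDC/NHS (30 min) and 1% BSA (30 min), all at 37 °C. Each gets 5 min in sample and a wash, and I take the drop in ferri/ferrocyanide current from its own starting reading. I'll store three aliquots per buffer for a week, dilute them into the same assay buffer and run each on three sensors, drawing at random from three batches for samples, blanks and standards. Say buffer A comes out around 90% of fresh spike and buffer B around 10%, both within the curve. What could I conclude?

You could conclude that buffer A preserves spike's ACE2-binding activity much better than buffer B over a week under your storage conditions. A retains roughly 90% of the fresh material's activity and B roughly a tenth, so A is the one to use.

With hand-polished pencil leads and several coating steps, I did wonder about differences between sensor batches. Electrode area and ACE2 loading will vary, and subtracting each sensor's starting reading only partly corrects for that. But to create your result, the sensors used for B would have to be consistently far less responsive than those used for A. You have nine sensors per buffer, drawn at random from the same three batches as the blanks and standards, so there is no reason for the poor ones to collect in one group. That variation will add scatter, but it is not a credible explanation for a ninefold gap.

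The rest of the design supports the comparison. Both sets are diluted into the same assay buffer and handled identically, both readings fall within the curve, and three separately stored aliquots mean that the result does not rest on one bad tube.

For reporting, convert each current drop through the standard curve, average the three sensors for each aliquot, and give the mean and spread of the three aliquots per buffer, making n = 3. I would describe A as retaining most of its activity, since 90% may be indistinguishable from fresh at this precision. Describe B as losing about 90% of its recoverable binding activity. Whether that spike unfolded, aggregated or stuck to the tube, the practical choice is to store it in A.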